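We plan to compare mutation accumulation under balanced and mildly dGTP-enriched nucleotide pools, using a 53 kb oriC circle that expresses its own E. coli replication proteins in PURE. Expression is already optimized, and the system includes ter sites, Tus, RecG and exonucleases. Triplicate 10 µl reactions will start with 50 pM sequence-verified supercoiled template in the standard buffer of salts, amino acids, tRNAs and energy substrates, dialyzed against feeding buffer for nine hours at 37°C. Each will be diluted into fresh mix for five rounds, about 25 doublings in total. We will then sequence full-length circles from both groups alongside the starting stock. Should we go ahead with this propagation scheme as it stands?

Five doublings per round means about 32-fold amplification, and after five rounds the original template will be negligible, provided replication keeps pace with dilution. Your starting stock accounts for pre-existing variants. Dialysis should hold the nucleotide pools steady as long as the feeding buffer carries each group's dNTP composition, and mild dGTP enrichment should bind too little magnesium to matter.

The harder problem is that all the circles share their proteins. A 10 µl reaction at 50 pM contains about 300 million molecules, so a circle that loses a replication gene is still copied by its neighbours' products. That helps you with point mutations, which accumulate with little selection. But it also means that a deleted circle retaining oriC pays no penalty, and a smaller circle is likely to finish replication and resolve more readily. Tus, RecG and the exonucleases limit over-replication and linear by-products, but won't remove a small closed circle.

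How much this matters depends on an advantage I can only guess at. A 20% gain per doubling gives about 100-fold enrichment over 25 doublings, while a twofold gain gives about 30 million-fold. With so many founders and continuing opportunities for deletion, takeover is a credible outcome. Short circles would then consume replication capacity while contributing few of the proteins.

Sequencing only full-length circles would hide this without correcting it. If dGTP changes replication efficiency or deletion frequency, the full-length molecules in the two groups will have undergone different numbers of doublings, even with identical dilutions and similar total DNA. A difference in mutations per circle could then reflect replication history as well as fidelity.

I wouldn't run it as unselected bulk transfer. Size-purify the full-length circles between rounds and restart each reaction at 50 pM. Quantify that species before and after each round, so that you can express mutations per actual doubling. Otherwise, you risk losing the intact circles or misreading unequal replication as a dGTP effect.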